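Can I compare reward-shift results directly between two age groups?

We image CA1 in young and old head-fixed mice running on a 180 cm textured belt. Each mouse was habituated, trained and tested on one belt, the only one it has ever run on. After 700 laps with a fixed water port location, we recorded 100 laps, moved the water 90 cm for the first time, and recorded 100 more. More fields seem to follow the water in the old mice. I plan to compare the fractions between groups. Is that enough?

Yes, the direct comparison suits your design.

Extra controls become necessary when one condition is the animal's second environment with the same task. CA1 can become mostly goal-referenced there and stay that way after equal training, so an effect of order can pass for an effect of novelty. Evidence for that is thin and labs disagree, so check it on your rig if you ever add another belt. Your mice, however, have each known a single belt, with equal training and no earlier reward moves. Environment order cannot explain your difference.

Go ahead as follows.

1. Keep cells with reliable fields in both blocks, using identical criteria for both ages. Note how many each mouse contributes.
2. Find each cell's change in peak position, Δ, and calculate d = min(|Δ|, 180 − |Δ|) in centimetres. This allows for the belt being a loop.
3. Choose a tolerance w from a session in which the water stayed put, at the point where the histogram of shifts falls to chance. Around 15 cm is reasonable for your belt.
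4. Label cells space-referenced if d ≤ w, goal-referenced if d ≥ 90 − w, and intermediate otherwise.
5. Compare each referenced class with the 2w/180 expected from random remapping, which is one sixth when w is 15 cm.
6. Report all three fractions for every animal, and compare ages with the mouse as the unit. A large intermediate class is not unusual.
7. Confirm the result without thresholds by correlating population vectors between blocks, once aligned to the belt and once to the water. Also plot where the goal-referenced fields lie.

If the old mice show both a larger goal fraction and relatively stronger water-aligned correlations, you can report an age difference in referencing on this task.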